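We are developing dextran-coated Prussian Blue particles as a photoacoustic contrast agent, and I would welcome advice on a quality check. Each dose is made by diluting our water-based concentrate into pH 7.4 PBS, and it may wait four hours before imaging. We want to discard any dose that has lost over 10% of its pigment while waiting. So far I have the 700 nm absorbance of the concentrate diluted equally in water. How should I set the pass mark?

A pass mark taken straight from your water reading could reject perfectly good doses. PBS at this pH reversibly blue-shifts the pigment's band and can lower it by about 20% in seconds, twice your allowance, with nothing decomposed. Your coating may change that amount, so let each dose set its own benchmark.

Zero the instrument on PBS, prepare the dose, and measure it at 700 nm inside a minute. Measure again before imaging, at the same pH and temperature. Accept the dose if the second reading is at least 0.90 times the first.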